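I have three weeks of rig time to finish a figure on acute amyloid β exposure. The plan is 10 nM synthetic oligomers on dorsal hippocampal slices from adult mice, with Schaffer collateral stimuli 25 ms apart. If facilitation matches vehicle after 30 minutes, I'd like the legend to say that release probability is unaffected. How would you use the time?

Spend most of it imaging FM1-43 unloading, because at these synapses your dose can increase release without changing facilitation. Load the terminals, stimulate at 5 Hz, take a frame every 15 seconds and compare half-lives with vehicle. Findings vary with lab and dose, so establish the direction in your own slices. Use any remaining days for supporting paired recordings with 100 µM cyclothiazide in both groups, plus time-matched slices without it. Write the legend from the imaging, reporting a shorter half-life as increased release.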